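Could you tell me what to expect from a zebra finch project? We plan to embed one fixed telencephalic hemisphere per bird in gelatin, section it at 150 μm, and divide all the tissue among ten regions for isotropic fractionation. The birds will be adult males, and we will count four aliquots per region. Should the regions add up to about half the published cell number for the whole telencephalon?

Your expectation assumes that something taken apart into many bits still contains all it started with. But repeated handling offers many chances to shed a little material, and those chances all push the total downwards.

Your slices will be cut, trimmed and moved repeatedly, so I suspect you will come in under half, and might wrongly decide that your colony has fewer cells. Four matching aliquots would show only that you sampled the surviving nuclei consistently.

Fixed mouse cortex handled like this can sum to 25-30% less than intact tissue, even unwashed and with every visible piece collected. Many tiny losses are probably responsible. The resulting correction of about 1.4 cannot be assumed for finches or for your section thickness.

To find your own figure, leave each bird's opposite hemisphere unsectioned and count its telencephalon whole, using identical outer boundaries. Divide that count by the regional sum. Provided the sides are symmetric, a ratio consistently above one indicates loss. Multiply each bird's regions by its own ratio before averaging, which assumes that all regions lose the same proportion, and report the ratios with the raw counts.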